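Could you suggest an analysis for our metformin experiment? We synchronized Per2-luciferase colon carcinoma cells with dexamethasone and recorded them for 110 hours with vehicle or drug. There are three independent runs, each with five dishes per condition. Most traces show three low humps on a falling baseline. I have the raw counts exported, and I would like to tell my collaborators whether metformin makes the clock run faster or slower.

Traces like yours arise from the summed light of many cells whose rhythms fade or drift apart while the baseline changes. Successive humps can differ in shape, which moves each landmark differently. With three troughs, displacing the last by two hours shifts the estimated period by an hour. If the dishes share that distortion, it can be highly significant, and another landmark can give the opposite answer. You therefore need to see whether the direction survives a change of estimator.

1. Despike, drop the first 12 hours, subtract a centered 24-hour running mean, and apply three-hour smoothing. Analyze hours 24 to 96 throughout.

2. Separately, remove an exponential trend from the raw counts and test the circadian spectral peak against a 1/frequency² background. Give each group's passing fraction, because barely rhythmic controls make a poor reference.

3. Obtain five periods per dish: τ from y = A·exp(−kt)·cos(2πt/τ + φ), and the mean spacings of peaks, troughs, rising mean-crossings and falling mean-crossings. Never merge them into one period.

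4. Plot each dish's standard deviation across the five, divided by their mean. Roughly, a few percent is reassuring and a tenth is worrying, though neither is a validated cutoff.

5. Test each estimator's group difference with 10,000 label permutations within runs. Multiply the p-values by five for a Bonferroni correction.

6. Send your collaborators all five differences. If the signs agree, give the direction and range, even if some miss significance. An effect in only one is tentative. If significant effects conflict, write, "No consistent period change could be established because the direction depended on the method."

Evidence on how often such reversals occur is thin, and no estimator is known to be best. Check your conclusion with a Bmal1 reporter or a longer recording.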